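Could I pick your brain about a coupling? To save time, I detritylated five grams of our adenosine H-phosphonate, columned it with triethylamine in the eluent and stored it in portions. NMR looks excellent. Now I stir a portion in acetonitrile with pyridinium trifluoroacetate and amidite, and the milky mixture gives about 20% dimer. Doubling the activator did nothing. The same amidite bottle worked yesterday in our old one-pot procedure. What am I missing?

The milkiness is the clue: your isolated triethylammonium salt probably isn't dissolving in acetonitrile. More activator, or a different one, can't fix that. The one-pot acid and pyridine treatment also helps it dissolve, so restore that step even though the trityl is gone.

Dissolve a portion in dichloromethane (12 mL per mmol), then add the same volume of 6% dichloroacetic acid in dichloromethane and 10 equivalents of water. After 10 minutes, add 18 equivalents of pyridine, concentrate, and evaporate three times from dry acetonitrile. Don't wash or column it, since the leftover pyridinium dichloroacetate probably serves as your activator. Check that it dissolves in dry acetonitrile, then add 1.3 equivalents of amidite, ending at about 0.1 M, with no extra activator. Try 25 mg first and check it by LC-MS after 10 minutes.

If a clear solution still couples badly, take a phosphorus NMR before oxidising.

- Surviving amidite near 149 ppm suggests that leftover triethylamine is neutralising the activator. Integrate your stored salt's proton spectrum, where you should have only one triethylamine per nucleoside, and remove any excess by evaporation from pyridine.
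- Lost amidite with new peaks around 7 to 15 ppm indicates water, which these salts pick up readily. Dry the treated residue thoroughly under high vacuum and warm the vials before opening.

Failing that, try evaporating the salt from dry pyridine, redissolving in the minimum of it, and adding 1.5 equivalents of amidite in acetonitrile with two equivalents of activator per amidite. If it clouds, add a little dry DMF. Exchanging it to the pyridinium salt on a resin is another option, so your five grams should still be usable.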